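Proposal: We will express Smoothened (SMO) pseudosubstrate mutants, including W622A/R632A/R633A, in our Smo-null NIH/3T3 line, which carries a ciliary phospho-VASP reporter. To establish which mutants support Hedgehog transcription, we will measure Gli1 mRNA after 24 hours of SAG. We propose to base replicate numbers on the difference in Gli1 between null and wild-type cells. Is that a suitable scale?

Review: Using null cells to represent a mutant's defect is risky when the defect is known from one assay and the experiment uses another, since the two needn't agree. W622A/R632A/R633A, for example, can fail to induce Gli1 yet still suppress the PKA reporter, whereas A635S weakens suppression. The reason is unknown and labs' findings vary, so an imaging project would have to check each readout separately.

That mistake requires an inference from one readout to the other, and this proposal makes none. The question concerns transcription, the measurement is transcription, and the reporter merely happens to be in the line. Go ahead with the Gli1 gap as your scale. Choose the smallest fraction of it that matters, estimate variation from independent cultures, and set the replicate number accordingly.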